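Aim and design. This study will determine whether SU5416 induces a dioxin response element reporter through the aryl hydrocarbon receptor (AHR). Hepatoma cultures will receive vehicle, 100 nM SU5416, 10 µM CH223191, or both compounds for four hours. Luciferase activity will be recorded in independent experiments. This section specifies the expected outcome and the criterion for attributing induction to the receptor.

Base attribution on loss of induction in AHR-deficient cells relative to wild type, and calibrate CH223191 separately against SU5416 and a 1 nM TCDD control. Retention will be calculated as (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval. We provisionally assume 80 to 100% retention for SU5416, because this AHR-dependent agonist largely evades the antagonist even at hundredfold excess. Persistent signal will therefore not count as receptor independence. Because supporting data are limited and vary between laboratories, the analyst must check this assumption against the calibration curves.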